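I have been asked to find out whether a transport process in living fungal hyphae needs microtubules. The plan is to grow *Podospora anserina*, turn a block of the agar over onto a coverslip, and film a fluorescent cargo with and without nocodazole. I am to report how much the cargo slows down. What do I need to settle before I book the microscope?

Hyphae of this fungus, mounted this way, can keep microtubule bundles at nocodazole doses as high as 175 µM, far above the usual tens of micromolar. At 350 µM the bundles quickly all but disappear. That contrast comes from images without quantification, and labs get differing results, so I need my own check.

I'll put a β-tubulin-GFP strain on my blocks and try 30, 100, 175 and 350 µM, with equal DMSO in the controls. I'll look at surface and deeper hyphae at once and after 15 to 30 minutes. In the real movies, I'll measure cargo only where diffuse fluorescence has replaced the bundles, and count the cells I reject.

Why would it take so much drug? The cause isn't known. Poor uptake, stable bundles or weak binding could be responsible, or the agar might dilute or delay the drug. The titration exposes an inadequate dose in any of those cases.

I'll use the lowest tested dose that clears my hyphae. If that is 350 µM, whose toxicity is uncertain, I'll also test recovery after washout.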